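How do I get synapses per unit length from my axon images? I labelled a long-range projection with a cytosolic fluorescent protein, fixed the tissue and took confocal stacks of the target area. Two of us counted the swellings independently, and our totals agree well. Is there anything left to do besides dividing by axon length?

Yes, because dividing count N by length L gives only raw varicosity density. You could both be counting swellings without synapses and both be missing synapses on the shaft. A size cutoff will not settle it, since even big swellings can be non-synaptic.

There is no universal conversion. You might lose a third of your swellings as non-synaptic, or very few. Labs disagree, and it remains untested whether that reflects their pathways or their methods, so check your own preparation.

If your conclusion depends on synapse numbers, take volume electron microscopy of the imaged tissue, align it using blood vessel branch points, and identify the same axons. Inspect each counted swelling to find the fraction bearing synapses, p. Then inspect the stretches between them to find the fraction of all presynaptic sites that you detected, s. Report p × N / (s × L), including uncertainty from both fractions and from resampling axons or animals.

Otherwise, publish N / L as varicosity density, alongside a sensitivity range over explicitly assumed p and s. Do not count on the errors cancelling.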